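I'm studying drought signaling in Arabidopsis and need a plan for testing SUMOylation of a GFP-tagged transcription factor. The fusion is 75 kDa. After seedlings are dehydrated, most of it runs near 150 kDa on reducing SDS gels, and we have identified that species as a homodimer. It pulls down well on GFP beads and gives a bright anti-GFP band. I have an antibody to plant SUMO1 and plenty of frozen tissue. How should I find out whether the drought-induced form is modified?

The key is to break the dimer into monomers before probing. An assembly that withstands SDS can conceal SUMO on the membrane even while its GFP tag stains brightly, so simply probing the 150 kDa band could give a false negative.

1. Extract and immunoprecipitate with NEM present to protect SUMO conjugates. Divide the washed beads into five equal portions.
2. Prepare one in your usual way as the intact reference.
3. To the rest, add reducing 2× SDS loading buffer: 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue.
4. Heat them at 95°C for 5, 15, 30 or 60 minutes. These are starting guesses. If you get fragments or aggregates, incubate longer at a lower temperature.
5. Blot for GFP and select the gentlest condition that converts almost all dimer to monomer. Everything else depends on this step. The 75 kDa band must strengthen as the dimer fades, or you may just be losing protein.
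6. Run that sample beside the reference and a SUMO-positive control, probing for both GFP and SUMO1. Expect singly modified protein around 90–95 kDa, with another 15–20 kDa for each additional SUMO.
7. Look for a SUMO band that emerges on dissociation and coincides with a GFP band. If the reference already contains abundant modified monomer, isolate the dimer first and then dissociate it.
8. Confirm specificity using SUMO protease or an acceptor-site mutant, bearing in mind that the mutant might also fail to dimerize.

A blank result means little unless both the conversion and the positive control worked. Evidence for masking is thin and comes from animal kinases, so your paired lanes are the test of whether it applies here. They will not establish what fraction of subunits is modified. If the intact dimer already gives a specific SUMO signal, you can skip extended heating for simple detection. Avoid this treatment for any heat-labile or reductant-sensitive modification.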